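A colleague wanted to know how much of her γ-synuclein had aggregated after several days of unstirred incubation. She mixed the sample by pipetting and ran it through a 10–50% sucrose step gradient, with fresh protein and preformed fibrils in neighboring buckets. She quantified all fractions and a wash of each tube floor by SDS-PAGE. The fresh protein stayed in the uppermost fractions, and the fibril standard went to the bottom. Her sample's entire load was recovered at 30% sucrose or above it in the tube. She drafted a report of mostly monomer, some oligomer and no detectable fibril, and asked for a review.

Her interpretation is sound, and she can finish the calculation with the gels she has.

The thing to check in such a report is how the deepest fractions were assigned. Dense synuclein oligomers can accompany fibrils into 40–50% sucrose, and microscopy cannot say how much of that protein belongs to each. When a sample has material there, one first removes and quantifies fibrils by spinning at 100,000g for 30 minutes in sucrose-free buffer. The supernatant, which retains the dense oligomers, is then fractionated.

None of her sample traveled beyond the 30% step. She loaded the whole mixed reaction, assayed the tube floor and recovered what she put in. Her standard also shows that fibrils would have reached the bottom in this run. There is no ambiguous band, and a preliminary spin would leave her answer unchanged.

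She should complete the report in the ordinary way.

1. Convert band intensities to concentrations, using exposures within the linear range.
2. Multiply each concentration by its fraction's volume, so that unequal fractions are weighted properly.
3. Add those amounts to obtain the recovered total, T, and state it beside the amount loaded.
4. Add the amounts in the fractions occupied by the fresh protein control to obtain A. This zone typically extends no deeper than 10% sucrose.
5. Report monomer as 100 × A/T percent and oligomer as 100 × (T − A)/T percent.
6. State that fibrils were below detection.

Her monomer figure may include oligomers that are too small to leave the top zone or that fall apart during the run, which deserves a sentence in the report. A different variant or a longer incubation could put protein in the dense layers, so she should keep assaying them in future runs. This sample needs no further centrifugation.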